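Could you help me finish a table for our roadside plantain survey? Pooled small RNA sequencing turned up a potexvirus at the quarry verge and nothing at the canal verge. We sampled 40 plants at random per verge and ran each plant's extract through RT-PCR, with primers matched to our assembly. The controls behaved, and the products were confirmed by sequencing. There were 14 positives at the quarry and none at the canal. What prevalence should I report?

Divide positives by plants tested and attach an exact 95% binomial interval. The quarry is 14/40, or 35%, with an interval of about 21–52%. The canal is 0/40, with an interval of about 0–9%.

A zero is misleading when it rests on a small RNA library alone, because infected plants with little silencing activity can yield almost no viral reads. Your counts come from RT-PCR on every plant, including those at the canal, and that assay does not rely on silencing products. Both figures can go into the table as they stand.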